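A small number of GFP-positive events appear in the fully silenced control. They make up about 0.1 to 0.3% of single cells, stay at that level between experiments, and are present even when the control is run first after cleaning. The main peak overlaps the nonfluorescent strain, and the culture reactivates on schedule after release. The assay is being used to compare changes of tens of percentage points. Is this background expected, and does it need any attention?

Yes, this background is expected, and it needs no corrective work. A fully silenced population rarely reads as 100% negative, and a stable 0.1 to 0.3% is negligible against changes of tens of percentage points.

The events are most likely cells that have briefly escaped silencing or have lost silencer function, along with a few autofluorescent dead cells. Gate placement can also contribute, since a threshold set at the 99.9th percentile of a negative control leaves 0.1% positive by definition. Their presence in the first sample after cleaning argues against carryover, while the overlap with the nonfluorescent strain and the normal reactivation show that both silencing and release are working.

Carry on with the assay as it is, keeping the same gating method and including the silenced and nonfluorescent controls in each run. Report the background once in the methods, without subtracting it or moving the gate to hide it. It would only be worth revisiting if it climbed steadily to a percent or more, in which case restreak from the frozen stock, or if a later experiment depended on measuring rare switching events.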